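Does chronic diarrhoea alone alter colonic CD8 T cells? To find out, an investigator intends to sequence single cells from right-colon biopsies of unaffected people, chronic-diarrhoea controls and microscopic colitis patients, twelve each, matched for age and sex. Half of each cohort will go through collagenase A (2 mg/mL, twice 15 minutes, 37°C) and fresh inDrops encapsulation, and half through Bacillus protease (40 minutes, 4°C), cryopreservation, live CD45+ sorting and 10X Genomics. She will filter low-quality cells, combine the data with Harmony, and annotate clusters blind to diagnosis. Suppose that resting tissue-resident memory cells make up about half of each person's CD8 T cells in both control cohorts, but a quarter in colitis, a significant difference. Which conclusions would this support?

Your readout is the share of recovered CD8 cells whose transcripts look resting and tissue-resident, so I'd first ask whether processing could move it. Warm collagenase induces immediate-early and stress genes that can make resting cells look activated, while freezing and sorting can lose cells selectively. However, each cohort is split equally between workflows. If disease had no effect, you would see a difference between methods within every cohort, with the cohorts still resembling one another. To manufacture your result, processing would have to remove or relabel about half the resting share specifically in colitis. That is unlikely with such different workflows, particularly when every control gives about half under either one. Harmony and blind annotation would not readily create that pattern either, and showing the comparison within each workflow is an easy confirmation.

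The other consideration is the denominator. Microscopic colitis often brings extra CD8 cells into the mucosa, and doubling the total with activated or recruited cells would turn a half into a quarter without losing a single resting cell. That is plausible, but it concerns how the shift arose and leaves the change in composition intact.

You could conclude that microscopic colitis is associated with a smaller proportion of resting tissue-resident memory cells among colonic CD8 T cells, and that chronic diarrhoea alone does not reproduce this shift. The diarrhoea controls resemble unaffected people on this measure, although subtler changes or changes in other CD8 features remain possible. Claiming absolute depletion would need tissue counts, and these proportions alone do not establish conversion to an activated state or a causal role in colitis.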